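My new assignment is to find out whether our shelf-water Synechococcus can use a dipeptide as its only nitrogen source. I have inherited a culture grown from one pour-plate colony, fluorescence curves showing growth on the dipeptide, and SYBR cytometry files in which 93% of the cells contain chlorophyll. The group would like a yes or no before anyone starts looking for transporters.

These curves record what everything in the flask achieves together. Pour-plate colonies often carry heterotrophs, probably because they swim through the gel, and my unpigmented 7% could be releasing ammonium from the dipeptide. I need a bacteria-free clone before I can answer.

Liquid dilution may fail because solitary cells often need bacterial support. Instead, I'll seed 0.3% agarose medium with 100,000 live Alteromonas/mL and put a 0.2 µm filter on top, so that chemicals pass but helpers cannot. Right away I'll apply 10 µL drops averaging 5, 2.5 or 1.25 cyanobacteria. They have to dry fully under laminar flow, since any remaining liquid lets contaminants spread.

In four to six weeks, I'll pick from the most dilute spots, checking that colony counts match the input as evidence of single founders. I'll keep only lines that leave marine broth clear for three days and show no chlorophyll-free stained cells after scale-up.

Then I can compare dense inocula given dipeptide, ammonium or no nitrogen, rechecking purity at the end. Sustained growth on dipeptide in clean flasks, beyond the nitrogen-free control, would support a yes.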